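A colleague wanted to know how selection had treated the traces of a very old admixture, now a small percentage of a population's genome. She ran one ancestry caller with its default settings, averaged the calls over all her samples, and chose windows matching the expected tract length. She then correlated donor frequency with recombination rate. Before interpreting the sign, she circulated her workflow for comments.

The sign may reflect the software. Tracts in low-recombination regions are longer and more detectable, which can drive the correlation below zero under some callers and posterior cutoffs. For admixture like this, maps can disagree across hundreds of kilobases and converge only over several megabases, however many samples are averaged. That range is provisional, so she should measure it. She should add callers and cutoffs, apply maximal overlap Haar wavelets to evenly gridded maps, and correlate their coefficients at each scale. Recombination correlations deserve interpretation only where the maps match and the sign holds.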